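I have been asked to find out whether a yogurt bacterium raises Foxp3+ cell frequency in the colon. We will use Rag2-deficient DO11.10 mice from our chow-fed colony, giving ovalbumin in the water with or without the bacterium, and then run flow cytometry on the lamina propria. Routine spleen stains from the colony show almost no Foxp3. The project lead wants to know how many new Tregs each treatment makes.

Our baseline comes from spleen, but our readout is colon. Without ever receiving ovalbumin, this strain can exceed the wild-type Foxp3+ share of intestinal CD4+ cells, roughly 10–30%, despite having essentially no thymic Tregs. Cross-reactive food or microbial antigen is the likely cause. Labs disagree about this background, so I need to measure ours.

I will stain thymus, spleen and colon from untreated mice, with wild type alongside, recording counts and percentages. I will compare chow with purified casein diet started before weaning, which should reduce the background without removing it. Each diet needs untreated and bacterium-only groups. If the cells carry the transgenic receptor, are missing from thymus and decline on purified diet, I will accept them as real.

Helios, Neuropilin-1 and Treg-specific demethylation cannot settle their origin, since these cells can look thymic by all three. To count Tregs as new, I will transfer sorted naive Foxp3-negative cells into congenically marked hosts and follow the donor cells. Any claim of tolerance will also need an ovalbumin challenge.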